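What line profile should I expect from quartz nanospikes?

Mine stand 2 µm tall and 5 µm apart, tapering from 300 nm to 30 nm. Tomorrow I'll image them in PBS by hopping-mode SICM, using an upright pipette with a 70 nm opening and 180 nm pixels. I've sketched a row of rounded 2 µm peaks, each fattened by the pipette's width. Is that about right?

You will probably get an almost flat line. Your sketch requires the spikes to trigger retraction, but their sides are only arctan[(300 − 30)/4000] ≈ 4° off vertical. Such surfaces hardly restrict ion flow into an upright pipette, so the setpoint may be reached only at the floor. A 30 nm apex blocks little of your opening and usually falls between pixels. Finer sampling won't make the sides detectable.

Lean both the pipette and its hopping direction over, say to 30° above the quartz. Retract by more than height/sin 30°, or 4 µm. Each spike will hide a strip of length height/tan 30°, about 3.5 µm, which you can reach by turning the sample.

The raw image will look stepped. Remove the slope and compute height as w sin 30° + u cos 30°, with w running back up the pipette and u perpendicular and upward.

There is no established cutoff angle, and sideways contact is possible. Compare with electron micrographs before and afterward, and recheck noise on a grid while tilted.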